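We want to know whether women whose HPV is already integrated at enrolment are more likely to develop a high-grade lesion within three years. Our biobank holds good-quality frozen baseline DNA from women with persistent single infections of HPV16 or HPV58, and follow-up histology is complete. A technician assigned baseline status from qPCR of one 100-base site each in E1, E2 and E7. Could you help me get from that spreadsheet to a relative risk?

Reassign baseline status before calculating the risk. Your E1 and E2 assays register only disruptions that interrupt those two small sites. A woman whose virus broke between them, or in the late genes, is currently counted as unexposed. If integration raises risk, such errors will tend to make your groups look more alike, and enrolling more women will not remove the bias.

1. Return to the stored DNA and cover the whole E1–L1 region. This is the change that matters most. For each genotype, design five hydrolysis-probe amplicons of roughly 1–2 kb across E1, E2, E4/E5, L2 and L1, with as little space between them as possible. Add an E6/E7 reference of comparable size so that fragmentation affects all targets similarly.
2. Amplify each target in its own reaction, allowing extra extension time and checking efficiency against its own standard curve.
3. Calculate R as the lowest tile count divided by the E6/E7 count. One depleted tile is enough, so do not average them.
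4. Start with R below 0.1 as integrated, 0.1–0.9 as mixed, and above 0.9 as presumed episomal. Process intact controls repeatedly alongside the samples and lower 0.9 if they dip beneath it. Fix the boundaries before looking at outcomes.
5. Estimate load as twice the E6/E7 count over a single-copy human gene count. Beyond about 40 copies per cell, expect episomes to hide around a quarter of integrations even with full coverage.
6. Verify in a subset that sequenced junctions agree with the depleted tiles. If ligation-mediated PCR finds nothing, repeat it with fresh DNA and a different restriction enzyme.
7. Divide the proportion progressing among mixed and integrated cases by that among presumed episomal cases. Give a confidence interval, account for age and genotype, and repeat the analysis within the lower-load samples.

Some misclassification will remain from full-length tandem integrants and deleted episomes. An episomal call should never be used to relax clinical follow-up.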